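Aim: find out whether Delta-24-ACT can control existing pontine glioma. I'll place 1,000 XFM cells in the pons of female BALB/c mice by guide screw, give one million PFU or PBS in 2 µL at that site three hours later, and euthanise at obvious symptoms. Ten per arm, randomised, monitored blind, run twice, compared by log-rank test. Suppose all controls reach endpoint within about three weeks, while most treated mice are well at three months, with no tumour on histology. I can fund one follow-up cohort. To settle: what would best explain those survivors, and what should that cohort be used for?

Suppose this result repeats perfectly, yet the virus later fails against pontine tumours. What could the controls have missed? Failed implantation is unlikely, because every randomised PBS mouse reached endpoint. Those mice also received the second injection, so washout or needle damage cannot explain the difference.

What they cannot show is whether a tumour existed when you treated. At three hours, you have about 1,000 freshly injected cells in a needle track, with no tumour mass, blood supply of their own or established immunosuppressive environment. You then put a nominal 1,000 PFU per cell into that same pocket. Much of the inoculum could be exposed at once, and infection, local inflammation and 4-1BBL expression need only eliminate a tiny, vulnerable population. The virus never has to spread through a tumour, which matters because human adenovirus generally replicates poorly in mouse cells. This advantage is large enough to account for the whole survival benefit, and clean histology looks the same whether a tumour regressed or never formed.

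It would be tempting to spend the last cohort on rechallenge or T cell depletion. However, killing freshly injected cells can itself immunise a mouse, so even demonstrable immune memory would leave your question unanswered.

The survivors are best explained by prevention of engraftment. Use the follow-up cohort to treat established disease: implant as before, wait roughly a week, and confirm tumours by MRI, or by histology in a few extra mice killed on the treatment day. Then randomise to the same dose or PBS while the animals are still well, adding a small three-hour arm as a positive control if numbers allow. I would expect a smaller benefit and far fewer long-term survivors, but only this delayed comparison can show whether the virus controls an existing glioma.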